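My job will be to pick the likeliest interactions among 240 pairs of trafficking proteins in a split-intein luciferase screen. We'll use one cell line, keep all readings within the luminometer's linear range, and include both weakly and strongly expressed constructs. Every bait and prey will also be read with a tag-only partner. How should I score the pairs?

Detector saturation is the obvious fear, but staying in the linear range disposes of it. What remains is that unequal samples need a reference, and a reference that responds in its own way writes that response into every quotient. Yeast repair assays meet this when a control plasmid yields few or no colonies in a helicase mutant, probably because of its telomere repeats. Dividing by a depressed count flatters repair.

My tempting divisor is the product of the two tag-only signals. In this assay it can fall much faster than background as expression drops, so division would flatter scarce non-binders and cost me abundant binders.

I'll measure the relationship instead. In the same experiment I'll include about eighty presumed negatives, using unrelated partners and spanning the candidates' products. I'll regress log signal on log product for those pairs only, rank candidates by their excess over the line, and shortlist those beyond the negatives' 95th percentile.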